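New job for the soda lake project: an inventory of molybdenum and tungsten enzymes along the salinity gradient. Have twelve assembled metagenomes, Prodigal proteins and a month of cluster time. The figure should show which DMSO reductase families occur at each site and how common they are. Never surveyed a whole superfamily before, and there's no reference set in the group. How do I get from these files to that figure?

Search broadly with one HMM, assign families by phylogeny, and normalise to single-copy genes.

1. Build references from Swiss-Prot and published superfamily trees, aiming for 10 to 20 per family. Cover Nar/Nxr, Nap, Nas, Fdh, Fwd/Fmd, Dms, Dor/Tor, Psr/Phs, Ttr, Ser, Aio, Arr and Arx, which matters in soda lakes. Add the cofactor-less relatives NuoG/Nqo3 and FhcB.
2. Run hmmsearch with Pfam PF00384 and --cut_ga, first checking that it recovers your references.
3. Cluster hits over roughly 600 residues at 90% identity, align with the references in MAFFT, trim with trimAl, and run IQ-TREE with 1,000 ultrafast bootstraps.
4. Name supported clades, checking gene neighbours where functions overlap and leaving unknowns unassigned. Add shorter hits with EPA-ng, retranslating those that Prodigal truncated at selenocysteine and counting split genes once.
5. Check every Fdh and Fwd/Fmd hit for the metal-binding cysteine or selenocysteine (aligned with E. coli FdhF residue 140), since NuoG and FhcB can score well and inflate these families. Exclude well-aligned sequences lacking it, and report unresolved ones separately. Other families may use serine, aspartate or, in Aio, no protein ligand.
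6. Map each site's reads to its assembly. Divide summed gene depth per family by the median summed depth of several single-copy markers.
7. Draw a bubble plot with sites ordered by salinity, families as rows, and area showing copies per genome.

Without reads, use assembler-reported contig coverage. Computing should take days, so spend your time on the references. For the full inventory, search separately for the xanthine oxidase, sulfite oxidase and tungsten aldehyde oxidoreductase families, plus nitrogenase.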